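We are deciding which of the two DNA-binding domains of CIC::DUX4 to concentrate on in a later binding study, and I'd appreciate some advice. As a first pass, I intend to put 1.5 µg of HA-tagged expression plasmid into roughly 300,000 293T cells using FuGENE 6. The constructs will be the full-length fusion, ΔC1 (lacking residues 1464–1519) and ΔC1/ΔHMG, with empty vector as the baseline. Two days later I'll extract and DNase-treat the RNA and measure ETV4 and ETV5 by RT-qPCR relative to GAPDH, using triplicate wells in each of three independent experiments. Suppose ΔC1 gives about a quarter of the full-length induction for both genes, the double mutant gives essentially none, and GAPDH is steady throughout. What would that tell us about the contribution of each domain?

Let's start with how much protein we are making. Assuming a plasmid of roughly 10 kb, 1.5 µg is about 10¹¹ copies, or several hundred thousand per cell. Even if only a small fraction reaches the nucleus, two days of expression should put the fusion in large excess over the few ETV4 and ETV5 gene copies.

Could ΔC1 simply be unstable or stuck in the cytoplasm? We would need at least a fourfold fall in nuclear protein, and more if the response is near saturation. We are removing just 56 residues, a discrete module in a very large, mostly disordered protein, while keeping the HMG box and the DUX4 activation domain. A loss that large is unlikely, and the remaining induction shows that active protein reaches the targets. C1's known role in helping the HMG box bind DNA explains the drop more simply. An HA blot and stain would be easy confirmation. If anything, overexpression could compensate for weak binding and understate C1's importance.

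We should also watch what the double mutant compares. It tests HMG only when C1 is already absent, so we cannot assign 75% of the activity to C1 and 25% to HMG. Losing HMG alone could well abolish everything.

We would conclude that C1 is needed for full activation of both genes, and that the residual activity depends on the HMG box. That fits HMG providing core recognition and C1 strengthening binding. C1 is a justified focus for the binding study, ideally with HMG retained in the construct. If we want to rank the domains directly, we should add ΔHMG alone.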